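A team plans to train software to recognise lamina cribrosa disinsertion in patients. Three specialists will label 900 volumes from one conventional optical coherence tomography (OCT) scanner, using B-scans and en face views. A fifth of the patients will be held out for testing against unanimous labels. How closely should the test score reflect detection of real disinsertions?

The software and its answer key both judge by one outward sign. When different causes produce that sign, judges can concur and all be mistaken. In flies, RNA interference and somatic CRISPR can both yield immobile adults although mutants lacking the gene move normally, possibly because unrelated harms look alike.

Here the ambiguous sign is darkness. Conventional OCT detects one polarization component, so intact tissue can look empty when the sclera alters the light's polarization. Specialists may label such a band, the software may learn it, and the test will reward the error. The score could thus flatter its anatomical accuracy, by an unknown amount.

Scleral birefringence can mimic disinsertion in every conventional view, so the answer key needs other evidence. Rescan flagged eyes with polarization-diversity detection, match each gap in the polarization-dependent image, and retain the label only if it persists without shadowing in the polarization-independent image. If that is impossible, say that the software detects suspected defects, with birefringence artifact not excluded.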